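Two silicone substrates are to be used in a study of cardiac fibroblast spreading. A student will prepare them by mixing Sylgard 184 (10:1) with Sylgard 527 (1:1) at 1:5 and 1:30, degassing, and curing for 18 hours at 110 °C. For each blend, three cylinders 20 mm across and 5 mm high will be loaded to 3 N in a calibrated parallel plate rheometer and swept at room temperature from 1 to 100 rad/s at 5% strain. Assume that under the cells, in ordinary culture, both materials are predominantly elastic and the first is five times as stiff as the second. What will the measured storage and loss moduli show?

I first wonder about temperature. Silicone is far above its glass transition at both temperatures, and rubber elasticity scales with absolute temperature, so warming from 295 to 310 K changes stiffness by only about 5%, similarly in both blends.

Next I check the preload. Three newtons over 3.1 cm² is about 10 kPa, against Young's moduli that I roughly estimate at 100 and 20 kPa. Gripping plates restrict bulging, so I expect compressions of about 3% and 15%. That could bias the softer reading by a few tens of percent at most, well short of a fivefold difference, though I would record the loaded gap and diameter.

Finally, the sweep probes times of 0.01 to 1 second, while cells pull over minutes. Loose and dangling chains that relax under a cell will contribute more loss and some extra stiffness at high frequency, especially in the softer blend, but the permanent network should dominate near 1 rad/s.

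I therefore expect storage modulus to exceed loss modulus in both, with the 1:5 blend roughly five times stiffer at the low-frequency end. Loss moduli will rise with frequency, and the stiffness ratio may narrow toward 100 rad/s, so I would quote the low-frequency values for the cells.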